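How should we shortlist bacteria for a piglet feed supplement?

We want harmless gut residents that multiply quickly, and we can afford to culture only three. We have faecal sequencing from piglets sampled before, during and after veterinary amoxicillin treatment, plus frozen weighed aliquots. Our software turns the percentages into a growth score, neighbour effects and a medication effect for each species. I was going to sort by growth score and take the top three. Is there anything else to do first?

Sequencing percentages arise by dividing out the total population, which amoxicillin can change enormously. A log-ratio Lotka-Volterra model then treats that total as fixed. Mathematically, the missing total multiplies just the neighbour effects. In practice those remain fairly consistent with an absolute fit, and medication effects more so, while growth scores can become unrelated to it. Your top three could therefore be arbitrary.

Before culturing, measure total 16S copies per gram in the aliquots. Divide every value by the overall average and find the variance. If it is far below 1, your ranking is a reasonable starting point. If it is close to 1 or beyond, set that ranking aside.

In that case, multiply smoothed proportions by the scaled totals and ridge-regress daily log-abundance changes on the preceding abundances and medication, tuning on held-out piglets. Use those intercepts for a provisional shortlist, and compare their order with your original scores.

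This warning comes from scant mouse evidence, and even absolute estimates can be biologically wrong, so confirm your candidates' growth experimentally.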